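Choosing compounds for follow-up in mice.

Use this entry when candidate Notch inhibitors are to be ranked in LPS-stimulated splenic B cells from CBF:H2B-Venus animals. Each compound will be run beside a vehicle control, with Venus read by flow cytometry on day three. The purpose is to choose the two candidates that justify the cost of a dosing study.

The usual ranking uses each well's total Venus-low percentage, which mixes Notch inhibition with effects on division and differentiation. In these cultures, cells closer to becoming plasma cells are more often dim even at equal division number, so a compound that merely promotes differentiation could come first.

1. Load cells with a division dye before plating. Without new synthesis, histone-bound Venus roughly halves per division, so generations must be distinguishable.

2. Stain for CD138, B220 and viability at harvest. The dye alone cannot separate differentiation stages.

3. Compare compound with vehicle inside the same dye peak and CD138 level. This step matters most, because it stops a changed mixture of cells from being scored as inhibition.

4. Stain Hes1 in dim and bright fractions. Venus misses target expression: about half of this strain's marginal zone B cells are dim yet Hes1-high before any treatment. Count a fall in Hes1 as support rather than proof, since it has other regulators.

5. Rank by the Venus reduction in matched gates, and advance the top two compounds that also lower Hes1 in those gates.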